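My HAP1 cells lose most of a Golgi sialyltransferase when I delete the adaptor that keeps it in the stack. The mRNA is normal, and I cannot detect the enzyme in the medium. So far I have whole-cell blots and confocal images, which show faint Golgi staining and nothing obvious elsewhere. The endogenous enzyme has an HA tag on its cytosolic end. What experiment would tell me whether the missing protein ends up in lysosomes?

Most people would stain after overnight bafilomycin A1, but that can apparently trap the enzyme in the Golgi, concealing its usual destination.

Instead, isolate lysosomes from parental and knockout cells without bafilomycin. Prepare each both untreated and after 24 hours of E64d, leupeptin and pepstatin A, since digestion may otherwise leave too little to detect. Check purity, blot for HA and normalize to LAMP1. Use long exposures to catch small fragments that staining can miss. Extra enzyme or fragments in knockout lysosomes support delivery, even if seen only with inhibitors. Finding nothing leaves the question open.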